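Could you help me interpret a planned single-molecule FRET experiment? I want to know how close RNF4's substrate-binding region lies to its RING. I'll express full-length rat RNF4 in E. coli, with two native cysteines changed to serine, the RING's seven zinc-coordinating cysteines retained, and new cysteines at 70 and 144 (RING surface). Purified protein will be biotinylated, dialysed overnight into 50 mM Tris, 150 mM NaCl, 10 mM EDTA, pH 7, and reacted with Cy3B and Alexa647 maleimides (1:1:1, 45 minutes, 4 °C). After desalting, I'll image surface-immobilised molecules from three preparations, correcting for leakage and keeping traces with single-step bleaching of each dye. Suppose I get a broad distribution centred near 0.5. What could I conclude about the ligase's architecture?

Your protein reaches dialysis with two intended labelling sites and seven cysteines protected by bound zinc. Overnight in 10 mM EDTA, that zinc has somewhere else to go. The RING would have to retain nearly all of it for labelling to stay specific, which is unlikely with such a large, prolonged excess of chelator. Losing zinc unfolds the domain and exposes those cysteines, some of which may also oxidise.

The maleimides then meet up to nine thiols. That gives 36 possible pairs, only one of which is 70 with 144, so even a considerable preference for your sites would leave many molecules mislabelled. Desalting removes free dye but keeps these products. Single-step bleaching selects one donor and one acceptor wherever they sit, and all three preparations would share the problem.

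You therefore couldn't infer the native architecture. A broad distribution near 0.5 most likely reflects mixed dye positions on protein with an unfolded RING, and adding zinc afterwards won't repair alkylated ligands. Omit EDTA, keep the protein zinc-loaded during purification, and label briefly. Before imaging, confirm about two zincs per monomer, map the dyes by peptide mass spectrometry, and check ubiquitination activity. A control lacking cysteines 70 and 144 should barely label.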